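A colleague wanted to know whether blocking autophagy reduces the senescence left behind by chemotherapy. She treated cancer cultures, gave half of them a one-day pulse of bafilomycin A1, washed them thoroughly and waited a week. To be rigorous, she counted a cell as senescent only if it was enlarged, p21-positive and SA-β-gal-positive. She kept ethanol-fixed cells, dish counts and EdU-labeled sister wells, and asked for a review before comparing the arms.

A quick comparison could credit the inhibitor with removing cells that are still in the dish. Bafilomycin can nearly erase SA-β-gal staining for a week after washout, probably through lasting lysosomal disruption. Demanding three markers offers no protection, because failing any one excludes the cell.

The essential revision is to define senescence without the enzyme. She should score the sister wells for cells that are large, high in p21 and unlabeled after 24 hours of EdU, taking the untreated 95th percentiles as size and p21 cutoffs.

She should also run the fixed cells with propidium iodide and RNase, divide events above 4C by all intact singlets, and multiply by the dish count. Both figures belong in the report, since delayed diploid regrowth can inflate the polyploid fraction.

This interference is known mainly from one cell line and dose. She can check her replacement score against SA-β-gal in the chemotherapy-only arm, where they should roughly match. A loss of blue cells alone in the other arm would not establish clearance.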